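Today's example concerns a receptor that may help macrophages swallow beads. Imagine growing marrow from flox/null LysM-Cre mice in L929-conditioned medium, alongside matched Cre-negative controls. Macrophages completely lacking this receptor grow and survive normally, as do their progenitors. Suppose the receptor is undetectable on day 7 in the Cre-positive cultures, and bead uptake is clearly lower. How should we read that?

You may remember this arrangement failing for caspase-8, possibly because early deletion kills progenitors and leaves escapers. For that gene, flox/flox marrow in 100 ng/mL M-CSF can work without necroptosis blockers, which can mask responses, though experience varies between labs and you must check your own cultures. Now ask whether losing our receptor costs a cell anything in growth or survival. It doesn't, so escapers have no advantage, and the protein is gone. Flox/null was a sensible choice. Conclude that the receptor contributes to bead uptake.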